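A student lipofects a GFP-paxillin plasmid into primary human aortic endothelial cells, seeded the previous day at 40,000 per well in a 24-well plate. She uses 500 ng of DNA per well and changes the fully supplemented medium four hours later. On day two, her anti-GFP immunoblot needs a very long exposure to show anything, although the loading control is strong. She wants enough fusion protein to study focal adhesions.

**What is the usual remedy, and why does it disappoint?** People add DNA to improve delivery. However, cytosolic DNA probably triggers a TBK1/IKKε-driven interferon response that suppresses expression.

**What should she change?** She should use 100 ng per well (2.5 µg per million cells) and add 5 µM MRT67307, which inhibits both kinases, immediately before the complexes. Protein typically rises four- to fivefold in complete medium.

**When does the inhibitor come off?** She must renew it at the four-hour change, or the benefit is lost. She removes it around 24 hours and assays a day later.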